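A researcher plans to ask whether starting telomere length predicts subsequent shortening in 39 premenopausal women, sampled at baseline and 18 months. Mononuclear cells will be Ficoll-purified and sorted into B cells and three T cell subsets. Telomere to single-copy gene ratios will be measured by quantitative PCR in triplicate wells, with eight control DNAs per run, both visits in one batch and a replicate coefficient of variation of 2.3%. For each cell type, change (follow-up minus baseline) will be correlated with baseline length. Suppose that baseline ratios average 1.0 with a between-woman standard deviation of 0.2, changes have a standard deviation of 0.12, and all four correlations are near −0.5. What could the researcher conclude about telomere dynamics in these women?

Correlating change with baseline works for material whose measured value is a stable property of the individual. Any transient deviation at baseline enters the change with the opposite sign, creating a negative correlation. Well-to-well error is too small to matter here: 2.3% contributes only about −0.023²/(0.2 × 0.12), or −0.02.

However, replicate wells share one blood draw, sort and DNA extraction. Lymphocyte subsets are shifting mixtures of clones and differentiation states, and the ratio also responds to DNA quality. Neither source appears in the 2.3%, and both could affect all four subsets together. Visit-specific scatter of about 0.085 would explain the entire spread of changes and give a correlation of −0.12/(2 × 0.2), or −0.3, without any length-dependent shortening.

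The observed −0.5 is stronger, but its 95% interval with 39 women is roughly −0.7 to −0.2. The implied follow-up standard deviation is 0.17, and change correlates with the mean of both visits at only about −0.23, which is not significant.

The researcher therefore could not conclude that longer telomeres shorten faster. Regression to the mean could plausibly supply over half of the correlation, and the remainder is within sampling error. Separating the two requires an independently drawn and processed second baseline as the predictor, or further visits.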